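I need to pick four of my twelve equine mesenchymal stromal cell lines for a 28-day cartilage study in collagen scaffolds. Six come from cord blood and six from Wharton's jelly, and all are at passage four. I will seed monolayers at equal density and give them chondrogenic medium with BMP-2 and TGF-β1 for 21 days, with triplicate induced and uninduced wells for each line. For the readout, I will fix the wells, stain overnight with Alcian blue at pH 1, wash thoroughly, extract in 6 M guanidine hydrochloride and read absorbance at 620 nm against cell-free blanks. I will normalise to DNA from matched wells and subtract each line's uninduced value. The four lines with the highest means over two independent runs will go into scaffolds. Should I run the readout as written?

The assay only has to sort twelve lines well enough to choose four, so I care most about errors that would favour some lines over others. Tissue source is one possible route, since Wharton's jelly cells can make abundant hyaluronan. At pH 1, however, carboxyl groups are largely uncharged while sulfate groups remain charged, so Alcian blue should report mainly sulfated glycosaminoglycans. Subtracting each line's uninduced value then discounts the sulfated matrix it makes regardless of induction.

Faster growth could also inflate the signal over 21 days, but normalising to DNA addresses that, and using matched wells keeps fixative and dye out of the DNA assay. Another bias between these sources has come to light only through experiment, and nothing in my protocol would expose it. Equine cord blood cultures tend to lay their Alcian blue-positive material down outside the cells. Wharton's jelly cultures can look equally blue from intracellular staining, and go on to form little cartilage in three dimensions. The association is qualitative and entangled with tissue of origin, but it is enough to make a high absorbance suspect.

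Would my subtraction remove that signal? It would not if the cellular staining arises during induction. Guanidine would then erase the only evidence of where the dye had been, so I need to look before extracting.

I will examine coded wells under brightfield and phase contrast at 10× and 20×, counting a field as positive only when blue spreads beyond the cell outlines. Stacked cells also look dark, so nodules without matrix at their edges will remain unresolved. For each line I will subtract the uninduced fraction of positive fields from the induced fraction. My scaffolds will go to the four lines with the strongest reproducible extracellular deposition.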